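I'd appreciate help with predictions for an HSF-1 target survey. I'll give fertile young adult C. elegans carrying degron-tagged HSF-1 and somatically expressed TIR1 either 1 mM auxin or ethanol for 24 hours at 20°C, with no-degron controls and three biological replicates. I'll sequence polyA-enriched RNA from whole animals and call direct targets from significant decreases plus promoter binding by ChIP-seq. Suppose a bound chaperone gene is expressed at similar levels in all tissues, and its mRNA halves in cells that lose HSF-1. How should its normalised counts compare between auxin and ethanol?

My first instinct is a ratio of one half, but that requires every cell supplying this transcript to lose HSF-1. TIR1 is somatic, whereas the RNA comes from whole fertile adults. Their germline keeps its HSF-1, and early embryos in the uterus carry maternal transcripts from that germline. This unchanged contribution appears in both samples, but it doesn't cancel in a ratio, and the no-degron controls cannot remove it.

Is it big enough to matter? The germline and embryos supply a large share of adult mRNA, very roughly a third to a half. For a uniformly expressed gene, the ratio is that share plus half of the remainder, giving about 0.67 to 0.75.

I also wonder whether somatic depletion alters egg production or retention, shifting the tissue mixture. That could distort germline-specific genes, but it should affect a uniformly expressed one much less.

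I therefore expect auxin counts to be roughly 70 to 75% of ethanol counts, a log2 change near −0.4 to −0.5, with little change in the no-degron controls. With three replicates, this true target could miss significance, and it would fail a twofold cutoff. I would avoid such a cutoff and check bound but apparently unchanged genes by somatic smFISH or in germline-deficient animals.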